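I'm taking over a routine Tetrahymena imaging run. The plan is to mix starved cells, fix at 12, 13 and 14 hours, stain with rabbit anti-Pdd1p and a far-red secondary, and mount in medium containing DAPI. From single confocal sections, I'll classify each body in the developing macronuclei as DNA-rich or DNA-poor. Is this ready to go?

Missing the short-lived bodies is the natural fear, but three samples across their usual window should catch them. What bothers me is that the classification has only one witness. A stain can be weak because there is little to bind or because binding is poor, and with nothing independent to compare, I'd always record the former.

My only DNA label is the DAPI in the mountant, and these particular bodies stain poorly with it. I'd fill the DNA-poor column very reproducibly. Yet the same structures are intensely positive with an anti-DNA antibody, so they probably belong in the other column. Since that conflict has no known explanation, swapping dyes might simply preserve it.

The run needs changing first. I'll order a mouse antibody against double-stranded DNA, without sequence preference, and titrate it along with permeabilization until body contrast holds steady. That will be my main readout, with DAPI retained for orientation and comparison. Pdd1p alone will set the outlines, and I'll record both labels relative to nucleoplasm. I also need extra slides for DNase, RNase and omission of the DNA antibody, plus a set for FISH against a repeated eliminated element, hybridized first and immunostained afterward.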